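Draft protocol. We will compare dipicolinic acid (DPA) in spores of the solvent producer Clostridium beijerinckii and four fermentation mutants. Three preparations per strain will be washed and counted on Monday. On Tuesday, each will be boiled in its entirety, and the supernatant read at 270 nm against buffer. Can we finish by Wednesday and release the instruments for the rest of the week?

Comments. This schedule consumes all the material to get one reading that isn't chemically selective. Whenever other constituents share the detection wavelength, their contribution is folded into the answer, and only a matched control can show its size. In silk and tissue-matrix gels, for instance, the matrix's own fluorescence falls during crosslinking, possibly through oxidation, and makes the reaction read low.

Your bystanders would be nucleotides, proteins or other absorbers, and the likely error runs upward. A deficient mutant could pass as normal, with nothing left on Wednesday to check.

In Clostridium difficile, spores with negligible DPA can give high A270 without boiling, so matching boiled values don't establish normal content. Whether your species does this is unknown. Rearrange Tuesday to find out before releasing the instruments.

1. Divide every preparation into equal aliquots of about 2 × 10^7 spores in 1 ml.
2. Boil one for an hour while its partner stays at 37°C, then pellet both.
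3. Read all thirty supernatants. A high unboiled value with little increase suggests background or leakage.
4. Reserve a fluorimeter to distinguish these with terbium (270 nm excitation, 545 nm emission). Include standards and spiked extracts, and calculate DPA from the boiled minus unboiled concentration.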